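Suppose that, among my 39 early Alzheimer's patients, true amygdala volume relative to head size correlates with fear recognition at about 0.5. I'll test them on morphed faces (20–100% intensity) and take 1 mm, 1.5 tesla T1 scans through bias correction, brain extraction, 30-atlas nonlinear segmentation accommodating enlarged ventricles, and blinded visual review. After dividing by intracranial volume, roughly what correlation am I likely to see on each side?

The observed correlation depends on the true association, the precision of the measurements and sampling variation.

Segmentation is the first concern. The amygdala is small, its boundary with the hippocampus has little contrast, and atrophy enlarges the neighbouring temporal horn. Errors that track disease severity could distort the association in either direction. However, multi-atlas nonlinear registration that accommodates large ventricles, followed by blinded review, addresses the main source of gross error, and 1 mm images at 1.5 tesla provide roughly a thousand or more voxels per amygdala. Halving the correlation through random error would require volume reliability to fall to about 0.25. A rough reliability of 0.8 to 0.9 is much more plausible, giving 0.45 to 0.47. Creating a correlation of this size artificially would require large errors closely tied to fear scores, which is unlikely with this pipeline.

The fear score also contains noise, although graded intensities help to avoid floor and ceiling effects. If 0.5 describes underlying ability and the task has a reliability of roughly 0.8, the expected correlation falls a little further, to 0.40 to 0.42. Dividing by intracranial volume matches the quantity in the premise and should add little error.

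The likeliest result is a positive correlation of about 0.4 to 0.45 on each side, with no basis for predicting asymmetry. With 39 patients, an observed 0.45 has a 95% confidence interval of roughly 0.16 to 0.67, so a modest difference between left and right would not demonstrate lateralization.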